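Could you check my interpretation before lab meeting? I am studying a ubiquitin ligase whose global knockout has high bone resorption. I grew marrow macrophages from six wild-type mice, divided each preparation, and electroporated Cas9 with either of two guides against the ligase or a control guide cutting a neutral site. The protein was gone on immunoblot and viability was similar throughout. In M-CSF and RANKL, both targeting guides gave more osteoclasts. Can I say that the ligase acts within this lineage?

Osteoclast counts reflect both the genes that precursors carry and the animal they came from. When marrow is taken from a body-wide knockout, the mutant environment alone can account for an increase in culture. Your cells came from wild-type mice and lost the ligase after each preparation was divided, so edited and control cells share the same past.

Go ahead with the usual paired analysis. Average replicate wells, subtract control from each guide within each mouse, and report the mean differences with confidence intervals. Your experiment supports a role within the lineage.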